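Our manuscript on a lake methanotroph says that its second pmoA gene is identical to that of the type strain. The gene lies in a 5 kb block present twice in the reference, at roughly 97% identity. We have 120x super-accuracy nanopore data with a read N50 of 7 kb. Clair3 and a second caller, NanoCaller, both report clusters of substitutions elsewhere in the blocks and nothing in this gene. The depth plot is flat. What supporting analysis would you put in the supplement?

The supplement needs a sequence built from reads that demonstrably belong to the second block. Your present results cannot establish identity. In a long repeat packed with substitutions, reads can land on the wrong copy and weaken a real allele enough for it to go uncalled. A two-way exchange keeps depth flat, adjacent variants can still be called, and two callers can be misled by the same alignments.

First, define the repeat boundaries. Run `nucmer --maxmatch --nosimplify` with the reference as both inputs, followed by `show-coords -rTH -I 60`. Drop each region's match to itself and merge what remains.

Second, plot variant counts in 100 bp windows against the genome's background. Add differences visible only in the pileup, because the VCF may understate the density.

Third, tabulate allele fractions along both blocks. A matching gene should show almost uniform reference support. Splits well beyond those in single-copy DNA are a warning, particularly when one base belongs to the sister block.

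Fourth, call variants with Medaka, choosing the model that corresponds to your basecalling. Its advantage in such regions rests on very little evidence, so verify any new calls against the sequences you build next.

Fifth, and most importantly, extract reads that continue well into each block's unique surroundings, ideally at both ends. Report how many there are, since a 7 kb N50 does not mean that most reads span a particular 5 kb block. A de novo assembly crossing both blocks also serves. Check that the splits disappear and align each consensus to the type strain. If splits survive, look for a third copy or a second strain in the culture.

Finally, keep "identical" only if the resolved gene matches. Report any differences you find, and if support is insufficient, write "no variants called; sequence unresolved in a variant-dense repeat."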